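The dye DiI is used to pick out particular sensory neurons in worms. It fills a row of three cells in *Caenorhabditis elegans*, and a similar row in *Pristionchus pacificus*. Yet copying the names across probably gets all three wrong, because one neuron appears to have gained uptake while another has lost it. A signature established in one setting may belong to something else in another.

**Exercise.**

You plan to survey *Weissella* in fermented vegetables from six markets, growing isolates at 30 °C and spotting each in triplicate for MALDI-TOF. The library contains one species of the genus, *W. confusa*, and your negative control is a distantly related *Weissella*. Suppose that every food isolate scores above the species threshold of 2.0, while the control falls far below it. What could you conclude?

**Solution.** Here too, a familiar pattern is being trusted among candidates that were never examined, any of which might share it. The protein peaks correspond to the row of dyed cells, and the library to the map of the familiar worm. The control shows only that something very different is rejected. Close relatives might all be called *W. confusa*, exaggerating its prevalence and hiding diversity.

This can happen in *Streptobacillus*. With a sparse library, distant relatives fail, yet a sister species at about 89% genome identity can score as *S. moniliformis* and pass both diagnostic PCRs. Findings differ between laboratories, so for your survey this is a suspicion to test.

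Conclude only "*Weissella* sp." for now. Build a tree from several housekeeping genes, including type strains of the nearest species, and name isolates only when they fall within a species cluster. For uncertain placements, require average nucleotide identity of at least 95–96% with the type strain.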